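Exon arrays are used to discover which pieces of a gene's message are kept or skipped. Each piece's change is measured against the whole gene's. One pairing of algorithms overstates the gene's change, probably by favouring bright probes, so ordinary shifts in expression pass for splicing.

Urine chemists correct for dilution by dividing by total dissolved material. A background signal that never dilutes then seems to climb whenever someone drinks water. In each field, the standard of comparison generates the finding.

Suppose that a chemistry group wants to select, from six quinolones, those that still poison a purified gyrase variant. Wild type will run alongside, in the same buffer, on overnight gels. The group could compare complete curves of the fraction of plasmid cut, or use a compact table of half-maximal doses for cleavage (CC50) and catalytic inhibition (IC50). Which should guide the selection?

The table contains a standard of comparison too, inside the word "half". When that standard shifts between cases, similar scores need not mean similar effects. Like the whole-gene estimate or the dissolved total, maximal cleavage can move, here for every pairing of drug and enzyme. A compound that scarcely breaks DNA with the variant could top the list.

The complete curves should decide. An enzyme can resist a poison through collapsed maximal cleavage, despite an unchanged IC50 and a better-looking CC50. Changing the fitting algorithm cannot help, because a midpoint contains no information about height.

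Use matched enzyme and DNA concentrations, verify activity without drug, and take each compound to saturation. Express cut plasmid as a percentage of input and remove each enzyme's drug-free background. Advance compounds that retain both their wild-type plateau and their potency.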